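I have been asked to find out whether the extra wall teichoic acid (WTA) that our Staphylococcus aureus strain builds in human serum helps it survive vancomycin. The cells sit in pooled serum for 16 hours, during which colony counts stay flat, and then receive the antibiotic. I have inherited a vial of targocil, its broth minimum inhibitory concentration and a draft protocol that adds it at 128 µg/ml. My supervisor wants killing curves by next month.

I should use two inhibitors of the first enzyme, TarO, and measure the polymer before interpreting any killing. Targocil blocks export and is potent in broth, yet in serum it can leave D-alanylated WTA elevated even at this dose. Unchanged survival would then tell me little.

I will run separate cultures with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml throughout the incubation, alongside broth and serum-only controls, using one serum batch. Both should agree, since tunicamycin can also inhibit peptidoglycan synthesis. Colony counts will show whether the doses are sublethal.

From equal cell numbers, I will quantify WTA on native polyacrylamide gels stained with alcian blue and assay D-alanine enzymatically. For each readout, (inhibitor − broth)/(serum − broth) should be near zero. Otherwise I will change the dose or drug. These doses rest on one strain background, so I need this check.

Then I will challenge every group in serum to match protein binding, and measure peptidoglycan before crediting WTA. My conclusion will cover only the increase, because pre-existing polymer remains.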